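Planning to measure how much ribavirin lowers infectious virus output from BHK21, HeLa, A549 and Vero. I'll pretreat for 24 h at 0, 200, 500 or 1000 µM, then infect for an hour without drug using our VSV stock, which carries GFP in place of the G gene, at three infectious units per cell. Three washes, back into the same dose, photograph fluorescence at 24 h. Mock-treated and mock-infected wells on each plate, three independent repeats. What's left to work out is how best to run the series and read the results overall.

Let's follow the virus from the stock to the number we want. Its genome lacks G, so the stock must owe its infectivity to a glycoprotein supplied by the producer cells. Those particles enter our four lines, transcribe, replicate and make GFP. But none of these lines supplies G, so whatever buds from them is essentially noninfectious. Infectious output is already about zero before we add ribavirin.

Could fluorescence stand in for it? GFP reports gene expression, amplified by genome replication. It misses assembly, release and progeny infectivity, and ribavirin-induced mutations can spoil a genome in a cell that still glows. At three infectious units per cell, about 95% of cells are infected, and stable GFP accumulates for a day, so a large fall in yield could accompany modest dimming. Titrating these supernatants would not rescue us, since we would mostly count inoculum that survived the washes.

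So as written, we can measure inhibition of single-round viral gene expression, but not reduced infectious output. If expression is enough, we keep this stock, add an earlier reading at about 6 to 8 hours, and measure unsaturated GFP intensity per live cell against each line's untreated wells. For output, we switch to a standard laboratory VSV that retains G, under the appropriate biosafety approval. Supplying G in each line is possible, but unequal expression and drug effects on that expression would confound the comparison. We keep the doses and washes, take a post-wash sample for carryover, and collect supernatants at about 8 to 12 hours and at 24 hours. We plaque them all on one indicator line, diluting out residual drug, and check viability in drug-treated uninfected wells. Then we compare log titre reductions from each line's own untreated control, with GFP as supporting evidence.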